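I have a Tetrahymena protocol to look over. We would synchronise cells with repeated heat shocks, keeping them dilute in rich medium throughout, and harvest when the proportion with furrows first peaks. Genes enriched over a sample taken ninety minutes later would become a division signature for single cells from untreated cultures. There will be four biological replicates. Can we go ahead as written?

Most people would ask whether the later sample is starving, but dilute cells in rich medium won't run short in ninety minutes.

What bothers me is defining a normal state from the first visible event after a harsh treatment. Cells may still be recovering then, and even in unstressed cells, the transcripts that prepare for an event can fade before it shows.

Our furrowing sample might therefore hold mostly heat-recovery and growth messages, while the later one might already be preparing for another division. We would discard real division genes and give the wrong cells high scores.

I know this risk from Dictyostelium after cold shock, where centring on the first division can reverse an M/S signature. Transcripts lead division there, and the cold probably distorts the first cycle. The contrast to use is 5–7 hours, approaching the second division, against growth at 3 hours.

I can't assume that heat-shocked ciliates behave alike, or borrow those hours, so two harvests aren't enough. I'll ask for samples every twenty minutes through the second division, group genes by peak time, and test each group for overlap with markers from independently clustered untreated cells. If division markers concentrate ahead of the second wave, that becomes our window, and the earlier sample that best matches the growth markers becomes our reference.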